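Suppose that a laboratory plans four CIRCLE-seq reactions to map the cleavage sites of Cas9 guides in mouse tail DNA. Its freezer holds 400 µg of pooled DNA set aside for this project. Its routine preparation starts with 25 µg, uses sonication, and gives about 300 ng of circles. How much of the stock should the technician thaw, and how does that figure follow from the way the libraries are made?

Only a fraction of the starting DNA survives as circles, so the input per reaction equals the required 250 ng divided by that fraction. When tail DNA is scarce or recovery is poor, enzymatic fragmentation with KAPA HyperPlus is the way to lower that input.

Here the fraction is 300 ng divided by 25,000 ng, or 0.012. Each reaction therefore needs about 21 µg, which the routine 25 µg covers. Four preparations consume only a quarter of the stock. Thaw 100 µg and sonicate as usual.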